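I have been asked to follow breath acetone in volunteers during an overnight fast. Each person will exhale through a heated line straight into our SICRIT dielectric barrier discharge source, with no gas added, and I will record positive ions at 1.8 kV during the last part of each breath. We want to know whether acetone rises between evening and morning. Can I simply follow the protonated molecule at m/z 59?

The main thing is to extract m/z 59 over the end-of-breath plateau and calibrate it with acetone standards as moist as the breath itself.

Is there any reason to distrust that ion? I remember that this source stops being soft in very dry air. With only a few ppmv of water, small ketones give mostly fragments, and the protonated molecule becomes a poor thing to follow. That would matter if I were carrying the sample in gas straight from a dry cylinder.

My sample is undiluted breath, though, which leaves the mouth nearly saturated with water. The heated line keeps that water from condensing, and nothing dries it on the way. The source will be running humid, where acetone gives mainly intact MH⁺. A bubbler on the sample line would add nothing, and I have no use for dry reference spectra.

I will run the usual humid blank and standards, make sure the calibration covers the breath signals, and compare evening with morning using m/z 59 as planned.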